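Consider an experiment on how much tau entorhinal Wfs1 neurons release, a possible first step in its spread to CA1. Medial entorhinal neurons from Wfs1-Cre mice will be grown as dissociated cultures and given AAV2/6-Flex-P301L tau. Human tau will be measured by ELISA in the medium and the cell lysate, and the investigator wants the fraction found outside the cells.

In an intact brain, this driver and vector send tau to different targets according to needle depth, with DV −3.3 mm favoring CA1 and −3.7 reaching the dentate gyrus. Dissociated cultures have neither an injection depth nor hippocampal projections, so ordinary accounting applies.

Recovered tau lies either in the medium or in the cells. Multiply each concentration by its sample volume to get the amounts M and C. The extracellular share is then M/(M + C). Report that fraction for each well, with the customary check for cell death.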